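Low arginine and high ornithine in mouse plasma look like altered metabolism. If the blood spent two hours on ice, however, the pattern may have arisen in the tube, where an enzyme probably turns one amino acid into the other.

Similarly, a fraction of single ribosomes from certain bacteria can contain many pairs after dialysis, probably because a linking protein captures partners after separation. The mechanisms differ, but neither sample stays as it was when taken.

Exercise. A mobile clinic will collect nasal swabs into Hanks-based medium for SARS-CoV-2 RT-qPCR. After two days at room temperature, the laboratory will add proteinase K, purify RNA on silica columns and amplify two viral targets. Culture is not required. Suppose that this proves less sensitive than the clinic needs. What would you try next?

Solution. Look first at the period when the specimen's ingredients remain together unchecked, since continuing reactions deplete whatever was originally there. Viral RNA corresponds to arginine, and nasal RNases are its probable consumers. Low signals could be blamed on the columns or primers when the template was already gone.

Try collecting directly into water that already contains proteinase K. Change the liquid as well as the timing, because nasal fluid can worsen Cq in Hanks-based medium even with the enzyme present. In enzyme water, the signal holds for three days at room temperature.

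Make 20 µL of 20 mg/mL stock up to 1 mL with nuclease-free water. These tubes keep for about two weeks. After collection, incubate them sealed for 30 minutes at 37°C and 30 at 75°C, assuming infectivity until inactivation is validated, and then purify. Since the improvement is not yet quantified, compare old and new methods on paired patient swabs.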